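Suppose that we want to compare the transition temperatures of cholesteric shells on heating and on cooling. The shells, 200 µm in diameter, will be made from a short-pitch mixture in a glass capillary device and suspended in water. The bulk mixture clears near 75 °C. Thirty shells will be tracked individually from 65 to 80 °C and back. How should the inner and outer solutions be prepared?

Begin with the states through which the sample must pass. Each interface will border an ordered liquid, then a disordered one, then an ordered one again. Good protection in the first state does not guarantee protection through the changes. One possibility, so far untested, is that portions of a stabilizer dissolve into the disordered liquid and are squeezed out on reordering, opening holes in the coverage.

The customary stabilizer here is 87–89% hydrolyzed polyvinyl alcohol (PVA), whose acetate groups make it surface-active and might also be the portions expelled. At 5 wt%, grades of 80–89% can deliver intact shells to the isotropic phase, but those shells burst within seconds of becoming cholesteric again. We would obtain the heating data and lose the specimens partway through the cooling measurement.

The thermal program therefore dictates the grade. Prepare both solutions with 5 wt% PVA that is either 98% hydrolyzed (13–23 kg/mol) or 99+% hydrolyzed (85–124 kg/mol), heating to 90–95 °C to dissolve it. Both preserve the shells. The latter is preferable here because it also eliminates the anchoring change just below clearing, which could be confused with the transition itself.

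Confirm survival with a small sample of the actual mixture, approaching clearing at about 0.3 K/min and counting before and after. If shells burst, raise the hydrolysis before altering the ramp.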